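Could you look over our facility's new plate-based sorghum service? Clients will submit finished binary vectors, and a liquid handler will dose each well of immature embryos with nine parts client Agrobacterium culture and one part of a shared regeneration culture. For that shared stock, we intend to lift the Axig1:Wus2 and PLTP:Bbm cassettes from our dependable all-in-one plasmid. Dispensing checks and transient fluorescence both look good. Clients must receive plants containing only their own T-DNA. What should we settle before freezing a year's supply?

Every plant you can ship will descend from a cell that depended on WUS protein made by other cells. Your shared stock must therefore produce enough to act beyond its recipients, a demand the all-in-one plasmid never faced. Weak Axig1 expression could leave every client empty-handed, however accurate the dispensing or bright the fluorescence.

Build the stock with strong PLTP driving Wus2, and retain PLTP:Bbm. Since this promoter effect has had little direct testing, take one plate through selection and confirm by PCR that you recover client-positive, morphogene-free plants before freezing the supply.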